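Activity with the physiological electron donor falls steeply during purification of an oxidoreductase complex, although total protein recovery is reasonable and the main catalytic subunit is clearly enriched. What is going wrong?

You are most likely losing a loosely bound subunit or partner that carries electrons from the donor to the catalytic core. The core then becomes enriched while the complete pathway disappears.

Assay saved fractions with both the physiological donor and an artificial one that feeds the core directly, such as a reduced viologen if suitable. Compare total units at each step. If only the physiological activity falls, the entry route is at fault, so add back the flow-through, washes or side fractions from that step. Rescue by an untreated fraction but not a boiled one suggests a protein. Keep it attached with 100 to 150 mM salt, 10% glycerol and fewer steps, or purify it separately and add it back.

Next consider cofactor loss, especially if boiled material also rescues. Try preincubating with 10 to 50 µM FAD or FMN, and include whichever helps in the buffers. For a membrane complex, detergent may have removed lipid or quinone, so restore these and try LMNG or GDN.

If both activities fall, suspect damage to the metal centres, usually from oxygen. Fading colour supports this. Repeat anaerobically and without chelators, as that damage is often irreversible.

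Before changing the prep, mix purified enzyme with crude extract. Less activity than the sum points to an inhibitor, such as imidazole or excess detergent, which buffer exchange or dilution may cure.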